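**Keep wild-type binders when searching for deubiquitylase substrates**

An inactive deubiquitylase can lose a candidate substrate that you expect it to trap. When overexpressed in human U2OS cells, wild-type UCHL3 pulls down Ku80, but its catalytic C95A mutant recovers none detectable by immunoblot. UCHL3 deubiquitylates Ku80 in vitro, although this is not established in cells. Requiring enrichment in mutant over wild type would therefore discard this candidate.

1. Use tagged wild-type enzyme as bait, with the tag alone as the background control. If you include a cysteine-to-alanine mutant, run it alongside wild type.

2. Compare each bait with the tag control separately. For quantitative mass spectrometry, twofold enrichment at a 5% false discovery rate is a conventional starting point. Keep hits from either comparison, including wild-type binders that the mutant loses.

3. Test catalysis separately, because binding need not reflect it: even UCHL3 fragments lacking a complete active site bind Ku80. A workable assay starts with GFP-Ku80-expressing cells treated with 500 μM phleomycin for 1 hour. Purify GFP-Ku80 on beads, wash in high salt and split the beads equally. Incubate with 1.53 μg of GST-UCHL3 or GST alone in 41 μl at 30 °C for 20 minutes, then blot for loss of ubiquitin. Adapt the stimulus and reaction to your candidate.

4. To see whether your mutant loses a particular partner, run small pulldowns of wild type, mutant and tag alone. At matched bait recovery, blot for that partner. If neither bait exceeds the tag, try another partner. If the mutant loses it, use wild type against the tag. If the mutant recovers as much or more, use both baits. This check cannot show why a partner is lost or whether others are retained.

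The C95A mutant also pulls down mono- and di-ubiquitin, which wild type does not. One possible explanation for losing Ku80 is that retained ubiquitin blocks its binding, but that link is not established. The mutation lies in a Ku80-binding region and could instead alter the contact surface or local fold. Free-ubiquitin bands alone should therefore not decide your bait, and keeping wild-type binders is right under either explanation.

This loss is known for one mutation of one enzyme in one cell line, and affects Ku80 and DNA-PKcs, which belong to the same complex. Whether it extends to other enzymes or substitutions, or whether C95A traps other substrates, is not established. A mutant already shown to enrich a particular substrate remains a sound bait for that substrate. When searching for new ones, compare wild type with the tag alone and keep its binders even when the mutant loses them.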